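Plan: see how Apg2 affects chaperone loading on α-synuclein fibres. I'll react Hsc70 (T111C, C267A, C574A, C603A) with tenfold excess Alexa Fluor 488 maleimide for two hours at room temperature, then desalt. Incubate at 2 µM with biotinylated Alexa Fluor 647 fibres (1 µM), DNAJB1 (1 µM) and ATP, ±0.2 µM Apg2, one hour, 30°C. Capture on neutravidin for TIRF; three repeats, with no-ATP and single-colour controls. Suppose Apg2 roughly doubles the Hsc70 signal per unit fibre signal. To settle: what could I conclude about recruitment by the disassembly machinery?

DNAJB1 delivers Hsc70 to fibres and triggers ATP hydrolysis, locking it on; Apg2 exchanges nucleotide, allowing release and reloading. The 488/647 ratio reports bound Hsc70 per amount of fibre.

Could the dye disable Hsc70? Residue 111 lies in the nucleotide-binding domain, away from the substrate cleft, and both conditions use the same labelled protein. Binding that requires ATP and responds to Apg2 would itself indicate a cycling chaperone, and modest impairment would not create that response.

With clean controls, I can conclude that Apg2 roughly doubles Hsc70 loading on the fibres present at one hour. It therefore promotes net recruitment, although an exchange factor might have been expected simply to strip Hsc70 off.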